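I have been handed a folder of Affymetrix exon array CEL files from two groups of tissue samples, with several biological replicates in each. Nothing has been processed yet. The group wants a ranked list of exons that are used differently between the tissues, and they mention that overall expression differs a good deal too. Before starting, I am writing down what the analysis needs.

My score will be SI = ΔE − ΔG, the exon's log2 difference minus its gene's. That removes expression only if both summaries respond to it equally. PLIER exons with IterPLIER genes would be tempting, but IterPLIER tends to give bigger changes. I would get false skipping wherever a gene rises and false inclusion wherever it falls.

So I will run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) for exons and core meta-probesets (`-m`) for genes. The output is already log2. The exon run also gets `-a dabg` with antigenomic background probes, and an exon counts as present in a group if p < 0.05 in at least half the samples. I will keep uniquely hybridizing exons present in either group, from genes with at least half their exons present in each. Then I will test per-sample exon minus gene signal between groups.

Before ranking anything, I need to see that SI is roughly uncorrelated with ΔG. Even then, the candidates will need RT-PCR.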